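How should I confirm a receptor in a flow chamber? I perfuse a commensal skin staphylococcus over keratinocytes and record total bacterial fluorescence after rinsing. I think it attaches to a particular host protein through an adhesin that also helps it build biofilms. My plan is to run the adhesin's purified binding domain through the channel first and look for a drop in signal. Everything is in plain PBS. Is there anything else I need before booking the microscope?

Block with a different adhesin's domain that binds the same host protein and does not stick to itself or your bacteria. Your adhesin's biofilm role suggests self-association, so its domain might cover the receptor while catching passing bacteria through their own copies. Fluorescence could then stay level even though the receptor matters. Having no added zinc does not guarantee protection.

Compare both domains and a nonbinding relative at equal molarity, alongside buffer. Take images and score clumping as well as total signal. Inhibition by the alternative alone supports a shared ligand, while steady fluorescence with new clumps suggests bridging without proving it.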